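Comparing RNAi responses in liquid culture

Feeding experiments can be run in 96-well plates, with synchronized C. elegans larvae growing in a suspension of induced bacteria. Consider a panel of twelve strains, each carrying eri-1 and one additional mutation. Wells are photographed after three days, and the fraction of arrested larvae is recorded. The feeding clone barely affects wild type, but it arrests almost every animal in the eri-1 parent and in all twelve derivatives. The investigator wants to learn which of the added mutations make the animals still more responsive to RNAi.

The customary way to bring a saturated assay into range is a twofold dilution series, but here its first step may pass over the whole useful window. A clone that hardly affects wild type may only just push a sensitive strain past the knockdown needed for arrest. Losing a third of the dose can then remove nearly all of the phenotype.

Match the densities of the RNAi and empty-vector suspensions. For each 100 µL of food, combine 100, 85, 75, 67 or 50 µL of RNAi bacteria with enough vector bacteria to make up the volume. Test these on eri-1 and select the strongest mixture giving roughly 5–20% arrest. This low baseline is sufficient because only increases are of interest. Dilute further only if arrest is still common at half strength.

Run each double beside both of its single mutants, using one food preparation and including vector-only wells for every genotype. Evidence for so sharp a transition is limited, and culture conditions may move it, so perform the pilot in the same wells and medium as the main experiment.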